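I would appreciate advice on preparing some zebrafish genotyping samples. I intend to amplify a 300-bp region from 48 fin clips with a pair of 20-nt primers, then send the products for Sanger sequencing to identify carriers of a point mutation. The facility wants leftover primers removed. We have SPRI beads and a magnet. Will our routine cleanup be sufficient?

Yes. Routine SPRI cleanup falls short when the wanted and unwanted fragments are both below 100 nt. That is when adjusting isopropanol at 7.5% PEG becomes useful for separating strands about 20 nt apart. Your amplicon is 300 bp, so it binds under normal conditions while the primers stay in solution.

Add 1.8 volumes of beads to each PCR, allow five minutes for binding and collect them on the magnet. Wash twice with fresh 80% ethanol, dry briefly and elute in water. Quantify the products and send them for sequencing.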